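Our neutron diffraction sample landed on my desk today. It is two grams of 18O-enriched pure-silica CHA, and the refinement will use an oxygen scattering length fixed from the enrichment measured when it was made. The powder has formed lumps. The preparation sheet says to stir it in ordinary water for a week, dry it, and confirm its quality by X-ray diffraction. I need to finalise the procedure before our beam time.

The week in water worries me most. Being hydrophobic and nearly free of silanols won't protect this powder, because a little water still gets inside and trades oxygen with the framework at room temperature. That holds for 18O just as for 17O. X-rays cannot distinguish the isotopes, so the sample could pass its check while my fixed scattering length became wrong.

How much is at stake? The final isotope fraction is x = x0 + f(xw − x0), where x0 is the starting fraction, xw is the water's and f is the fraction exchanged. For CHA stirred for a week, f is roughly 0.4–0.5, so I could lose nearly half the enrichment. That size is inferred from uptake and may differ for our batch.

I'll break up the lumps gently while dry, and use unlabelled powder for any aqueous tests. If wetting proves unavoidable, I'll first put a small portion through the same duration, agitation and drying, and have its 18O content measured. The refinement will then use an enrichment measured on the final dried sample.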